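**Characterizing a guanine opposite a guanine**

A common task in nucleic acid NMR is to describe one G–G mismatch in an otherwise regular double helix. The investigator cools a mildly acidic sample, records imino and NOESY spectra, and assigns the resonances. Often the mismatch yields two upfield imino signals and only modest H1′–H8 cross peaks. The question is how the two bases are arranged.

Such spectra commonly arise because the guanines take turns being syn in a Hoogsteen pair. Whichever is anti donates its imino and amino protons to its partner's O6 and N7. The carbonyl-bonded imino appears upfield, as does the exposed syn imino, preserved by cold and acid. Meanwhile, swapping broadens the syn H1′–H8 peak, concealing its roughly tenfold advantage. Reading the intensities literally can thus produce a false anti–anti structure.

Begin instead with the exchanging pair, and test it by replacing one guanine with N1-methylguanosine, whose methyl is tolerated in the syn position. In an aromatic carbon–proton spectrum, a syn C8 lies about 4 ppm downfield of helical anti signals. An H1′–H8 NOE nearly as strong as cytosine H5–H6 confirms the assignment.

Next, verify that methylation removed the syn imino and left the rest almost unmoved. Otherwise, the analogue may have created a new structure. Finally, calculate the two orientations separately, omitting distances from broadened peaks.

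This approach rests on a few short duplexes and should not be presumed for loops or other mismatches.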